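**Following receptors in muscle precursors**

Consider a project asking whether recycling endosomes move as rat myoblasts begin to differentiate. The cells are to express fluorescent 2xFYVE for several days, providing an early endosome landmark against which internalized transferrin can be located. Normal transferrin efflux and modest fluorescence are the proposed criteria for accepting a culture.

Both criteria can miss serious damage. In Balb 3T3 fibroblasts, this probe abolishes the central Rab11a compartment despite normal efflux, and even dimmer cells lose central transferrin receptor. Myoblasts may respond similarly.

At the planned expression level and duration, load transferrin for 45 minutes and stain Rab11a. Score central clusters of both by confocal microscopy in a few dozen cells, including dim ones, against untransfected, tag-only and non-binding double C215S controls. If clusters are lost, shorten or lower expression and reimage. Should the deficit remain, follow differentiation in probe-free myoblasts stained for EEA1.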